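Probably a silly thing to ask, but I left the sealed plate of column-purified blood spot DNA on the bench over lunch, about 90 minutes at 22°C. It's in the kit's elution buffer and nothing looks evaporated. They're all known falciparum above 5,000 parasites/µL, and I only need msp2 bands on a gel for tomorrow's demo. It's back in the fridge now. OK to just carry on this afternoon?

Yes, carry on. Purified DNA in elution buffer is stable at 22°C for far longer than 90 minutes, and samples above 5,000 parasites/µL should give you plenty of template for msp2. Use your usual template volume and cycling conditions.

Give the plate a quick spin before peeling off the seal, so that any condensation doesn't carry between wells. The DNA will be fine in the fridge until the demo, as will this afternoon's PCR products, stored separately.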